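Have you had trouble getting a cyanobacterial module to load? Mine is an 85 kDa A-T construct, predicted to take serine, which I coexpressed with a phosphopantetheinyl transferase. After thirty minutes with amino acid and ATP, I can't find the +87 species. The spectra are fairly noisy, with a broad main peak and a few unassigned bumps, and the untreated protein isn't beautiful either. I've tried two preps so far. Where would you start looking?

I'd start with the measurement. An extra 87 Da is only 0.1% of your protein's mass, so a broad, adducted peak could easily hide successful loading.

Digest loaded and no-ATP samples briefly with trypsin, acidify, and look for the carrier peptide by LC-MS/MS. Keep the digest near pH 7 and omit DTT, since the thioester is labile. Phosphopantetheine ejection gives m/z 261.1 for holo and 348.2 with serine attached. If the tryptic peptide is awkwardly long, try Glu-C. For intact runs, desalt thoroughly on a C4 column. Your bumps are probably adducts, but a module can occasionally attach several residues. If they sit at multiples of 87 Da above holo and depend on ATP, cut serine and ATP to about two equivalents per protein to favour single loading.

If the peptide lacks the 340 Da arm, coexpression hasn't primed it, which is common. Treat with 1 µM Sfp, 100 µM CoA and 10 mM magnesium chloride for an hour at 25 °C. Then load at pH 7.5 with 5 mM ATP and 2 mM serine, sampling at 5 and 30 minutes.

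If it's holo but empty, test adenylation by pyrophosphate exchange or a hydroxylamine-coupled release assay. Try the latter if exchange is silent, since it needs only the forward reaction. Include threonine, alanine, cysteine and glycine, as the prediction may be wrong. If nothing works, coexpress any MbtH-like partner from the cluster, then revisit the construct boundaries.

Should MS remain unreadable, use radiolabelled serine and count TCA-precipitated protein against a no-ATP control. I'd hold off on a third prep until then.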